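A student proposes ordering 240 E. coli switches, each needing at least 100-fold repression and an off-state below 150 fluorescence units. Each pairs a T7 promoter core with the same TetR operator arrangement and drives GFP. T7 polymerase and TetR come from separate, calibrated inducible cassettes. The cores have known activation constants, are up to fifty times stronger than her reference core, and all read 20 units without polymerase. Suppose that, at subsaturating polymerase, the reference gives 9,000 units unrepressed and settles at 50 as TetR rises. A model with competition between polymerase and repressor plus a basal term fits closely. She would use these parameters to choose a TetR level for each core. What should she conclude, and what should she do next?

The reference passes, with 180-fold repression and an off-state of 50. Whether that transfers to stronger cores depends on what the fitted basal term physically represents.

Autofluorescence and host transcription could supply a constant floor, but every core reads 20 without polymerase, so they explain only 20 units. The remaining 30 require T7 polymerase. Under pure competition, enough TetR would drive that remainder towards zero, yet the signal settles. The TetR cassette might simply have reached its maximum, although its calibration should reveal that, and the reported plateau occurs as TetR rises.

Two explanations survive. Polymerase might transcribe GFP from elsewhere on the plasmid, giving a floor independent of the core. Alternatively, it might occasionally initiate at the core despite bound TetR, giving a leak that grows with core strength and that more repressor cannot remove. The latter seems likelier, but one core fits both equally well, so the close fit cannot decide.

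If the leak scales, the off-state at this polymerase level is about 20 plus 30 times the relative strength. It crosses 150 at roughly 4.3 times the reference and reaches about 1,500 at fiftyfold, unless saturation intervenes. Fold repression could still look excellent while the absolute limit is badly missed. A model with a constant basal term would hide this and prescribe more TetR.

Polymerase is separately adjustable, however, and lowering it should reduce both output and leak. With linear scaling, both specifications are met when core strength multiplied by polymerase activity lies between about one third and four times the reference value. Strong cores could therefore be usable at lower induction.

The parameters do not yet justify choosing TetR levels for 240 switches, and the order should wait. She should build the strongest core with the same operators and titrate TetR beside the reference, at the present polymerase level and about one fiftieth of it. A plateau near 50 at the present level would support her model. A much higher plateau that falls with polymerase would mean choosing a polymerase level for each core as well.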